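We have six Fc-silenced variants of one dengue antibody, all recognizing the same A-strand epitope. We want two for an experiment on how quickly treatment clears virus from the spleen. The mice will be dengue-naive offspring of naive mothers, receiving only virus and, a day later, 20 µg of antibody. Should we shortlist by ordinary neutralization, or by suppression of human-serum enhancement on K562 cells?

You would be using a simple assay to predict performance in a more complicated setting, which can go wrong if that setting contains competitors the assay lacks. In enhanced dengue, treatment probably has to outcompete antibodies already present. A candidate can thus fail against mouse serum but protect against human serum, and neutralization compares poorly across epitopes.

All of that requires enhancing antibodies in the animal. Yours have none from earlier infection, from their mothers or from transfer, so there is no repertoire for the screen to match. Nor are you comparing different epitopes.

Go with neutralization. Titrate the six side by side against your challenge strain, with replicates, and take the two most potent into the clearance experiment. There is no need to obtain donor sera.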